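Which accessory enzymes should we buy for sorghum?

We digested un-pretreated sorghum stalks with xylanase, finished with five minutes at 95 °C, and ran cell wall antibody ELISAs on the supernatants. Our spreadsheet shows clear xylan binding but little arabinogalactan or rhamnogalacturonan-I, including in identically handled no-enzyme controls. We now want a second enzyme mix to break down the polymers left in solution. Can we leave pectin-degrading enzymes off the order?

Do not rule them out yet. Your heating step can remove much of exactly those two signals, probably because the glycans precipitate along with proteins they are attached to. Your controls were heated too, so they cannot distinguish absence from loss.

Repeat the digests with enzyme-only blanks and replicate no-enzyme controls, heating just one extra control set. Cool the rest on ice for 5 minutes, centrifuge (4,000 × g, 15 minutes, 4 °C), and filter cold (low-binding, 0.2 µm). Snap-freeze aliquots for −80 °C storage, thaw on ice, and coat at equal dilution.

Keep your old readings only for antibody groups where heated and unheated controls agree within replicate spread. Support for this effect is limited and its size may depend on buffer and tissue, so no multiplier will repair the spreadsheet.

Also check whether xylanase, added just before coating, lowers the signal of a clarified control spiked with soluble xylan. If so, read xylan from heated aliquots. Base the pectin enzyme purchase on the unheated liquid.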